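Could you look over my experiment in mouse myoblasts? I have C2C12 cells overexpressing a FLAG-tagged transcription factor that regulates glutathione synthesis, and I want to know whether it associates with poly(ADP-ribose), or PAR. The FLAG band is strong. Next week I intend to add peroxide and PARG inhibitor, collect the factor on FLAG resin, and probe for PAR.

Before using the resin, compare whole-lysate PAR in your line and tag-only cells, with and without peroxide, keeping PARG inhibited. Extra antioxidant capacity could prevent the polymer from forming, making a real binder look negative. Surplus CHD6 suppresses PAR despite PARG inhibition, though your factor needs its own test.

With normal induction, go ahead. If little PAR appears, offer your extracts biotin-PAR on streptavidin agarose, wash, and probe the eluate for FLAG. Run biotin-only beads, tag-only extract and a known binder alongside. Specific capture shows association, possibly through a partner protein.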